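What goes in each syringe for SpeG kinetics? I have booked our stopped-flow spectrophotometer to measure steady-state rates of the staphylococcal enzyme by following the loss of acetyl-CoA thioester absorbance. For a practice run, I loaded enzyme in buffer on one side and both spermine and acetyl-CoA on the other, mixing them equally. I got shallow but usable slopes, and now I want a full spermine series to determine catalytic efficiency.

Move the spermine into the enzyme syringe, and keep it present in every earlier dilution. It also binds an allosteric site that appears to prime SpeG, so your arrangement could understate efficiency about a thousandfold and yield a sigmoidal curve.

Pre-incubate enzyme with twice each final spermine concentration, including carryover, until longer waits no longer change the slope. Then mix against acetyl-CoA alone, and use only the first 10% of consumption. How much of the gain comes from priming is unsettled, so compare both loadings under identical conditions and report which you used.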